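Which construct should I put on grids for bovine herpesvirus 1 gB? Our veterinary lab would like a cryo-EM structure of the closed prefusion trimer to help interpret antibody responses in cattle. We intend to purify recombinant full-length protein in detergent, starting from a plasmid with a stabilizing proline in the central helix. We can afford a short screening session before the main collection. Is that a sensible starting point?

Yes, start with that plasmid, and use the screening session to find out which prefusion state it gives. In full-length, detergent-solubilized HSV-1 gB, the central-helix prolines H516P and N511P each trap an open, primed trimer, while wild type is mostly closed. That hasn't been established for your protein, so classify before you reclone.

The usual sorting into compact prefusion particles and long postfusion rods won't answer the question, because open trimers also look prefusion-like. Take the compact particles and subclassify them in three dimensions. Compare every class with both the closed and open wild-type HSV-1 models. A closed class has a sealed apex over straight, tightly bundled central helices. An open class has a cracked apex and a kink near the position equivalent to HSV-1 residue 511. Then total the particles belonging to each state.

If most are open, make the version without the proline as your first alternative and screen it the same way. If most are closed, keep your construct and book the main collection.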